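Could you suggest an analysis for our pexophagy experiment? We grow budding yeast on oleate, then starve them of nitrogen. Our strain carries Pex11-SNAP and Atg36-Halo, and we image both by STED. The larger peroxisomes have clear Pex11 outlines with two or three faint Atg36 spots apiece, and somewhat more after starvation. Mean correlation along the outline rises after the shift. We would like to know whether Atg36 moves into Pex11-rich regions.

Change the labelling before interpreting that rise. With so few detected molecules, the Atg36 profile mostly records which ones happened to be labelled and seen. This noise suppresses correlation, so extra receptor can raise r without any movement.

1. Build a Pex11-Halo, Atg36-GFP strain. Halo generally labels more densely than SNAP, and the channel defining the membrane needs that advantage.
2. Record GFP confocally, then image Pex11 by STED with silicon rhodamine. Check registration. Confocal collection pools more molecules and photons per spot.
3. Pilot the condition with the least Atg36, because this choice is supported by observed signal quality rather than a measured bias. Use your present strain to confirm location. Repeated frames will expose photon noise but not missing labels.
4. Trace Pex11, sample both channels along it and calculate Pearson's r. Report it with receptor intensity and circularly shifted controls.
5. Match culture age and organelle size, and compare receptor intensity at contacts and on exposed membrane.

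You will measure co-distribution at about 250 nm, so smaller or very dim peroxisomes cannot demonstrate independence.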